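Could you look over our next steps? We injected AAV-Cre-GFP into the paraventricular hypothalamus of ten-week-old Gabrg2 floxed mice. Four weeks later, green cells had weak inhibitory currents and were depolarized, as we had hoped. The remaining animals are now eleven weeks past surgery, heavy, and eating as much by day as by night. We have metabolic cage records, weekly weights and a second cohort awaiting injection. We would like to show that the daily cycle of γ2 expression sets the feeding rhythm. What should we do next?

First find out whether those neurons are still there. Adult γ2 deletion can look like clean disinhibition at four weeks and kill the cells by weeks eight to twelve. Activating this nucleus acutely suppresses feeding, whereas destroying it produces the phenotype you describe.

Perfuse some mice now, and reserve new animals for weeks four, eight and twelve. Stain for cleaved caspase-3 and count neurons with NeuN, independently of GFP, because patching samples only survivors. Include Cre-injected wild types to detect vector toxicity. Start metabolic recordings early, so you can see whether the rhythm fades before degeneration begins. The evidence for this timing is largely qualitative, so establish your own.

For the rhythm question, replace the gene. Cross your floxed line to a Rosa26 lox-stop-lox γ2 knock-in and inject Cre in adults, swapping cycling expression for constant expression. Confirm near-normal, steady protein at four times of day, inhibitory currents that persist without a day–night difference, and survival through the endpoint. Flattened feeding in those mice would support your claim.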